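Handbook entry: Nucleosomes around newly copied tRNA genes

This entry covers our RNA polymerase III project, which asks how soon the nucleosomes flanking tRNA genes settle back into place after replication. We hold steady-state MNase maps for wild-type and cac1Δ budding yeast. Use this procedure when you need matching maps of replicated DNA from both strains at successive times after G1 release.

The usual first choice is to release both cultures into 50 μM EdU. Avoid this, because cac1Δ can suffer checkpoint activation and a severely disrupted S phase at a dose wild type handles well. Sampling later does not undo that stress.

1. Grow both strains with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until fully labelled. Isotopes add mass without altering DNA chemistry.
2. Arrest with alpha factor for 90 minutes, then wash and hold for 60 in light medium with pheromone, so that new strands will use light precursors.
3. Release into light medium at 23°C and fix between about 33 and 80 minutes to cover replication and recovery.
4. Spin purified MNase fragments in CsCl (1.4 g per gram of Tris-EDTA). Replicated DNA has one light strand and bands at lower density.
5. Dialyse and sequence both bands, so that each digest supplies its own unreplicated reference.
6. Confirm similar spreading from origins before aligning on tRNA genes, since unequal replication would distort the comparison.

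This method misses DNA younger than about five minutes. The EdU sensitivity is documented only qualitatively, so compare S-phase progression and checkpoint status with and without label before trying a lower dose.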